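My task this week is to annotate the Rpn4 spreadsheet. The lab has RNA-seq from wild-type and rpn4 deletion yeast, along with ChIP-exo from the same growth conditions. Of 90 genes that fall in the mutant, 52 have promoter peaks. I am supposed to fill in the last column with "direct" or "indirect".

That column needs a "candidate" option, because ChIP can leave bound sites undetected. I'll scan the 38 peakless promoters, including just beyond their start sites, and reserve "likely indirect" for those without Rpn4 motifs. Another good ChIP dataset might upgrade several candidates. Any that come up empty again will keep their status pending motif mutation or UV damage footprinting, which need neither antibodies nor crosslinking. Missing a third of sites is possible, but that figure belongs to a different yeast factor, so I'll count how many independently established Rpn4 targets our peaks capture.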